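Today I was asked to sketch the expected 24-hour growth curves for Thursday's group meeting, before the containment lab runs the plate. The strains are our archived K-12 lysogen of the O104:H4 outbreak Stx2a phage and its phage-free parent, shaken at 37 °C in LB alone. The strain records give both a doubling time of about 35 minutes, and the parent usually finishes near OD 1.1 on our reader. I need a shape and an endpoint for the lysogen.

Matching exponential growth does not guarantee matching final OD, because cells can lyse after they have grown. With this phage and its close relatives, that can happen early in stationary phase, apparently through induction with nothing added. Copying the parent's plateau could put me severalfold too high.

I'll draw overlapping rises, a lysogen peak near the onset of stationary phase, and a decline to 10-30% of 1.1, or about 0.1 to 0.3. The evidence is slim and the trigger unknown, so a pilot must settle timing and depth. I wouldn't assume this shape for 933W, whose uninduced lysogens can release no detectable phage.

I'll request complete curves, uninduced titers, doubling times, peak and final ODs, and 1 − final/peak. Before we blame metabolism in any medium, I also want qPCR on its exponential starter and final whole culture. Taking ΔCt as phage Ct minus chromosomal Ct, I get the fold increase from 2^(ΔCt starter − ΔCt final). A large rise alongside falling OD would support induction. Colony PCR will tell me whether survivors kept the prophage.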